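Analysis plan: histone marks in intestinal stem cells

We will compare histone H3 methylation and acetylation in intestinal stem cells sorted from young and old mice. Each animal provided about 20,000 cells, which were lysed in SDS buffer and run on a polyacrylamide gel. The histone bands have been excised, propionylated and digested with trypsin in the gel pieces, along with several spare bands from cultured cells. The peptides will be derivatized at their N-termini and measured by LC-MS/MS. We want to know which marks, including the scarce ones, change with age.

Each 10 µl of buffered peptides will receive 3 µl of fresh 5% (v/v) phenyl isocyanate (PIC) and incubate for 90 minutes at 37 °C. The in-solution recipe of 1% stock for 60 minutes leaves an appreciable share of gel-extracted peptides unlabeled. Their signal is divided between two forms, so scarce marks may be missed. We will not assume that extra time alone corrects this.

The spare bands will go through the procedure first.

1. We will extract with 50% and then 100% acetonitrile, omitting formic acid because it impairs labeling.
2. Extracts will be concentrated below 3 µl, brought to 9 µl with water, and adjusted to pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate.
3. In a fume hood, since PIC is toxic by inhalation, we will mix 5 µl of PIC with 95 µl of acetonitrile and label as above, at about 105 mM.
4. We will add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
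5. Because labeling increases hydrophobicity, our starting gradient will be 10–45% B over 50 minutes, where B is 80% acetonitrile with 0.1% formic acid.
6. Searches will allow N-terminal PIC (+119.0371 Da) as a variable modification, since fixing it conceals failures. For several abundant peptides, we will calculate labeled area ÷ (labeled area + unlabeled area).

This index is only comparative, because the forms ionize differently and short unlabeled peptides can go undetected. If substantial unlabeled signal persists, we will check pH and reagent freshness, then vary concentration and time separately. The conditions come from one laboratory, so we will also measure their benefit against the weaker recipe on spare material.

Our input should support many common marks. We will not expect full coverage of the H3K27/H3K36 peptide, which takes roughly 100,000 cells even with good labeling.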